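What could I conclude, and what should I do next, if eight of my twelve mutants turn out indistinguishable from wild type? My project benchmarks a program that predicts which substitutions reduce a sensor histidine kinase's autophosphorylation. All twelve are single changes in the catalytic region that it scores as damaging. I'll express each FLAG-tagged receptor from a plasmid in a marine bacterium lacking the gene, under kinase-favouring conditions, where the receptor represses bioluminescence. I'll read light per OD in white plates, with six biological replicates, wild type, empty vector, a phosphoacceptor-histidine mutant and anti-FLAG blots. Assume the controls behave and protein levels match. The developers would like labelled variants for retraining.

Eight dark cultures would show that eight receptors supply enough phosphate to repress luminescence. The program predicts something different, namely reduced autophosphorylation, and the two agree only if light responds across the range of activities in question.

Wrong predictions would certainly give this result. So would a receptor retaining a small fraction of its activity, if that fraction already saturates repression. Plasmid expression and kinase-favouring conditions both push towards such a surplus, and the downstream relay can flatten differences further. The empty vector and histidine mutant establish what no activity looks like, while wild type establishes full activity, but none shows where the transition lies. Matching blots exclude compensation through extra mutant protein without excluding an excess of every receptor. Six replicates only measure a plateau more precisely. A substitution that also weakens phosphatase activity could likewise conceal a kinase defect.

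Other explanations fall away. Repression by another sensor cannot account for the darkness if the empty vector is bright, and the deletion leaves no wild-type subunit to rescue a mutant dimer. Light leaking between white wells would tend to brighten dark samples, and your controls separate anyway. The four mutants that do differ, assuming they are brighter, are better evidence: with protein levels matched, they have impaired signalling, although faulty phosphotransfer could mimic faulty autophosphorylation.

You could therefore conclude that the eight retain enough function to repress under these conditions, but you could not count them as prediction errors. Sending them as neutral could train the program away from correct answers. Hold those labels and measure initial autophosphorylation rates for the twelve, wild type and the histidine mutant, using labelled ATP and matched amounts of receptor in membranes, with phosphotransfer to any attached receiver domain disabled in all constructs. Label variants with reduced rates as damaging, those within a preset margin of wild type as tolerated, and any you cannot measure reliably as unresolved.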